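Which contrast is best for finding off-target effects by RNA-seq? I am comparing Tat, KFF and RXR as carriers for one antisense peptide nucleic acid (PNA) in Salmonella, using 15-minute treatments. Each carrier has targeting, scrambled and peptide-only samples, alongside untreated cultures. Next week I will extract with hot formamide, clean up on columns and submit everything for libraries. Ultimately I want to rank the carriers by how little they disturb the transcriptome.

Compare targeting with scrambled for sequence-dependent effects, and each conjugate with untreated for overall disturbance. However, your ranking assumes that extraction treats all carriers equally, and yours may not. Formamide lysis of Tat-PNA-treated cells can leave 23S and 16S rRNA migrating abnormally even after purification. Neither Tat by itself nor the KFF and RXR conjugates are known to share this behavior. Its effect on read counts is unknown, but any bias would be confounded with carrier.

Use mild lysis for everything:

1. Add RNAprotect Bacteria, wait 10 minutes, and spin at about 21,000 × g for 20 minutes at 4°C.
2. Take up the cells in pH 8.0 TE with 0.5 mg/mL lysozyme. Allow 5 minutes at room temperature, vortexing three times.
3. Add 3.5 volumes of RLT, then 1.5 times the resulting volume of absolute ethanol, and purify with miRNeasy.

Before ordering libraries, inspect 60–100 ng from every conjugate treatment on a 6% polyacrylamide, 7 M urea gel. The rRNAs should run alongside their untreated counterparts. The supporting evidence spans few doses and a single strain, so let no sample stand in for another conjugate.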